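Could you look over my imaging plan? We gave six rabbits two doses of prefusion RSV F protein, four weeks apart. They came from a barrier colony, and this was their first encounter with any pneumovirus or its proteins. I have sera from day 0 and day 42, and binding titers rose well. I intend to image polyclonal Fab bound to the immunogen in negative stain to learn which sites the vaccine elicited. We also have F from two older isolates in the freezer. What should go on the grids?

Use the immunogen alone, with Fab from both bleeds.

Older antigens earn their place when subjects carry memory of a related protein. A vaccine can then recall antibodies whose Fabs hold the priming strain well but bind the vaccine too weakly to show in the images. Your rabbits had never met anything related, so the protein you injected is also the one that primed them. The older isolates can stay in the freezer.

For each bleed, incubate about 500 µg of Fab/Fc digest with 10 µg of prefusion F for 16–20 hours at room temperature. Isolate the complexes by size exclusion and stain promptly at about 20 µg/mL, with the same timing throughout. Collect 100,000–400,000 particles per complex, judge occupancy from side views, and resolve adjacent sites by three-dimensional classification.

Sites that emerge between day 0 and day 42 are your vaccine response. Particle counts depend on affinity as well as abundance, so do not present them as titers, and describe any site you do not see as undetected.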